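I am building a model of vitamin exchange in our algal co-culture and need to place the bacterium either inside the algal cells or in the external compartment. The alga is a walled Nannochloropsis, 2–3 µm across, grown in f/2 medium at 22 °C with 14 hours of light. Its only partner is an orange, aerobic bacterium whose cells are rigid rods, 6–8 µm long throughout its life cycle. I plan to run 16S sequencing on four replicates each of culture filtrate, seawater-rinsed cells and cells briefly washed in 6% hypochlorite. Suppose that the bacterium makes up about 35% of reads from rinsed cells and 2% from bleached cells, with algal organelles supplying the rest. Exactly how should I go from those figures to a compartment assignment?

Your cell dimensions bear on this more directly than the read percentages do. A rigid rod at least 6 µm long cannot fit within a walled cell at most 3 µm across, so an internal assignment would need some way around that mismatch.

A small or flexible form could provide one, but you say the bacterium remains a rigid 6–8 µm rod throughout its life cycle. The alga's wall prevents it from stretching around such a rod or engulfing it. A second, smaller symbiont could fit, but this bacterium is the only partner.

Could the 2% remaining after bleach nevertheless represent a protected internal population? It would face the same size limit. Sequencing detects DNA from dead cells too, and incomplete DNA destruction, shelter within clumps or carryover could each leave a residue. The percentages are also relative to organelle DNA, which bleach may itself damage or make easier to extract, so you cannot convert them into internal and external fractions.

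Nor does 35% after rinsing imply entry. It is compatible with surface attachment, but rods this large could simply pellet or be filtered along with the algae. For the same reason, a filtrate with few bacterial reads would not show that free bacteria are rare.

Place the bacterium in the external compartment, with an intracellular fraction of zero, and give cell size as your justification. No calculation from the reads is needed, and you can skip the sequencing for this decision. If you do run it, I would expect a steep drop after bleaching, much as you describe. Model the vitamins as released outside the alga and taken up across its cell envelope. Given the dimensions you state, I am as good as certain of this assignment.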